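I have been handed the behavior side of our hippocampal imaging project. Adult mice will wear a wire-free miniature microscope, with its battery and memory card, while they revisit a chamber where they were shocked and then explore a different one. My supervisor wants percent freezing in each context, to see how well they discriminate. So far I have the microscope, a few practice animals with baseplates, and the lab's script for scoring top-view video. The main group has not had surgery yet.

I need to know whether these mice can hold that microscope up. If they lean it on the floor or wall, rest will resemble freezing, and scoring by eye won't rescue me. I know of no established safe weight, so I'll film habituated, unshocked animals side-on for a whole session, with and without it, comparing movement, stillness, and propping. If they prop or become unusually still, I'll lighten or support the load and retest. Should ambiguity persist, I'll get freezing from separate mice without microscopes and compare the imaging by context.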